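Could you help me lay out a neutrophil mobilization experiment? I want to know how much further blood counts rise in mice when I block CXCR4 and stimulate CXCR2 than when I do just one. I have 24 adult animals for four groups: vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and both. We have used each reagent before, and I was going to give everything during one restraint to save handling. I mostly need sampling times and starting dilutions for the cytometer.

Build a 20-minute wait into the dosing, with AMD3100 first and intravenous CXCL1 second. Giving your two doses in one restraint risks rapid deaths, even in normal mice that would tolerate either reagent. With the wait, the same doses have caused no apparent harm. Do not premix them or follow one immediately with the other.

Here is how I would organize the work.

1. Run a few animals through that schedule by your planned routes before committing the cohort. The warning rests on slight evidence, mainly from irradiated, marrow-reconstituted males, and other labs' experience is mixed, so you need to check tolerability in your own mice.
2. Decide on humane endpoints beforehand, and keep the animals under constant observation after CXCL1. If one shows distress, such as labored breathing or collapse, stop and rethink the dose, route and interval. Do not assume that a shorter wait or the opposite order is safe.
3. Give all four groups two injections, 20 minutes apart. The pairs are vehicle then vehicle, AMD3100 then vehicle, vehicle then CXCL1, and AMD3100 then CXCL1. Start the sampling clock at the second injection.
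4. Collect a little blood before any dosing and again at one, two and three hours to locate the peak.
5. Set single-agent dilutions for roughly 8 times baseline. The combination is approximately additive and should reach 10 to 14 times baseline, so dilute those tubes about twofold further and refine this after the pilot.
6. For every mouse, calculate fold mobilization as its absolute neutrophil count divided by its own baseline. Show the absolute counts as well, because a low starting value exaggerates the ratio.

You are ready for the main experiment when combination animals remain well and their counts top both single-agent groups. Expect that advantage to be no more than about twofold.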